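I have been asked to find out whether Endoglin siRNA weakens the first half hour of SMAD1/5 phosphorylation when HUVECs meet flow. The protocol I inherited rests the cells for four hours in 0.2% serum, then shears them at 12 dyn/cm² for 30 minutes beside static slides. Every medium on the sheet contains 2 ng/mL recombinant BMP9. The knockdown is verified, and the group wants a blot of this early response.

I should run the protocol as written. Low serum misleads when it leaves so little BMP9 that a co-receptor which helps capture it looks indispensable. On its own, 0.2% serum would provide about 1–30 pg/mL, short of the roughly 50 pg/mL that half-activates the receptor ALK1. These cells receive 2,000 pg/mL throughout, which is within the circulating range, so that shortage is absent. I will compare the flow-to-static pSMAD1/5 ratio between knockdown and control cells and report it as the acute response with ample ligand.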